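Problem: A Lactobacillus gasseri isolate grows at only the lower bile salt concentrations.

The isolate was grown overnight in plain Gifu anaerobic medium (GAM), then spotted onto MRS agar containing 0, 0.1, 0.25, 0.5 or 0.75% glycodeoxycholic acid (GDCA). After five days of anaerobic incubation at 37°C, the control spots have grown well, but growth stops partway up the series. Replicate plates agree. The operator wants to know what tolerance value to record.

Record the lowest concentration with no visible growth as the minimum inhibitory concentration, along with the medium and incubation time.

GDCA can cause trouble at 0.1% in liquid GAM, where gradual solidification may block repeated OD600 sampling and 0.05% is the safer starting level. Here the broth held no bile salt, and all exposure took place on agar that was scored by eye. Nothing containing GDCA had to be pipetted during incubation. The plates show ordinary growth inhibition, and the series does not need repeating at reduced concentrations.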